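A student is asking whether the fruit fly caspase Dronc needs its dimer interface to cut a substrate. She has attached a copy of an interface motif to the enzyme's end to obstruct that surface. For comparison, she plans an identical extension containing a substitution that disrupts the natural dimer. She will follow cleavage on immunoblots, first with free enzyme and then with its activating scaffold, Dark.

**Which control should she build first?**

She should scramble the motif, preserving its composition and flexible linker but shifting the contact residues out of register. Her substitution harms both halves of a symmetric dimer. Placed in a tail, it leaves the docking site intact, and tethering can make up for the lost affinity. That tail could inhibit completely.

**If the mutant tail spares free Dronc, can she trust it with Dark?**

No. The tail imitates a partner subunit, so conditions favoring partner binding may tighten its hold too. She must compare equal concentrations of unfused, native-tail and control enzymes for every protein form, activator and buffer she uses.

**What would establish a specific block?**

The native tail should suppress cleavage while the scramble behaves like unfused Dronc. Should the scramble inhibit, another scramble and a linker-only fusion help separate chance binding from fusion damage. These checks matter because the approach rests on evidence from a single, different caspase. Even a specific block leaves open which partner normally uses that surface.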